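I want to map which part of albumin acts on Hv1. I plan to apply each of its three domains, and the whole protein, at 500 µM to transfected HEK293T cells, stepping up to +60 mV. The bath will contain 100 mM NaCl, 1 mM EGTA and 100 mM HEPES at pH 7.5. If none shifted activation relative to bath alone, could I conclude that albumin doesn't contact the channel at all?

Best answer: Everything is being judged against one reference, and nothing in the design shows that this reference is inactive. Any response that control and treatment share drops out of the comparison. Nematode researchers run into this with L-glucose, a mirror-image sugar that worms can't metabolise. It looks like a perfect blank, but can reproduce a response to ordinary glucose and make a real sugar effect seem absent.

Your questionable blank is the EGTA bath. With the channels already opening easily, you could miss the active domain and reject a real interaction.

So no, that conclusion wouldn't follow. In HEK293T cells, EGTA by itself shifts activation about −40 mV, and albumin's usual effect disappears. How chelators do this is unresolved, and the loss fits either metal removal or saturated gating. Albumin can remain associated with the channel all the while.

Do the mapping without chelator or added divalent ions, keeping a separate 1 mM EGTA aliquot to test with and without each protein at matched pH. Try active domains on H140A, whose zinc affinity is roughly 30-fold lower. A directly acting domain should still work there. Then look for dependence on the S3–S4 loop, and measure association by FRET against an unrelated protein of similar size.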